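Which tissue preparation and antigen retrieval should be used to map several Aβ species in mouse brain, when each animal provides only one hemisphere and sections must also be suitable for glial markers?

Use paraffin sections, with retrieval chosen separately for each slide. Perfuse with PBS and fix for 24 hours. For APP knock-in mice, use Bouin's or Davidson's fluid, because PFA followed by formic acid can leave Aβ38 smeared or undetectable while Aβ42 looks normal. Otherwise, 4% PFA at 4°C is standard. The effect is uncertain in other models, so first compare fixatives on paired hemispheres from spare animals, checking glial markers too. Embed and cut serially at 4 to 5 µm onto charged slides, so that adjacent sections sample the same plaques.

For end-specific antibodies to Aβ38, Aβ40 and Aβ42, use 70 to 98% formic acid for about 5 minutes. For Iba1 and GFAP, use citrate at pH 6 for 20 minutes at 95°C. For double labelling, follow heat with brief formic acid, checking that the glial signal survives. Keep some sections untreated for thioflavin S, because formic acid destroys its binding.

Choose 30 to 40 µm free-floating frozen sections instead if 3D glial morphology is the priority or your markers tolerate paraffin poorly.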